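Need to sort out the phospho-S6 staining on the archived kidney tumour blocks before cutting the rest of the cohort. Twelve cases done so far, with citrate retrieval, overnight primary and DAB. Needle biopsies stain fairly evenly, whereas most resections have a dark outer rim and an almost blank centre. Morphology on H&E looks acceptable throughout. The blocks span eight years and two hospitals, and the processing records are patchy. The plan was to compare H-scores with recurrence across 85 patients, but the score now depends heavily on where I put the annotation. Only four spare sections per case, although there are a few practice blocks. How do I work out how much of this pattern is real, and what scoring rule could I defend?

This is most likely a fixation artefact. Phospho-epitopes decay during ischaemia while formalin slowly penetrates a large specimen, whereas biopsies fix promptly. H&E can look fine regardless. A truly active invasive front is possible, and uneven reagent coverage is worth excluding.

1. Check the existing slides. Staining that follows the surfaces exposed to formalin, including in normal kidney, suggests fixation. Staining that follows the invasive front deep in the specimen suggests biology. Blank stromal and endothelial cells alongside blank tumour point to epitope loss.
2. Compare any matched biopsies and resections, and check the pattern by hospital and block age.
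3. On practice blocks, compare citrate with pH 9 EDTA, ensuring full coverage. Trim through the blank centre of an expendable block and recut. If the new edge stains, suspect the staining procedure.
4. Stain adjacent sections for total S6 and phospho-ERK. Retained total S6 with both phospho-stains fading together supports phosphate loss, which retrieval cannot rescue.

For scoring, I would use viable tumour within a fixed band beneath the formalin-exposed surface, perhaps 0.5 to 2 mm deep, with the limits set from your pilot cases. Exclude necrosis, folds and cautery, and require positive internal control cells and a minimum tumour count, say 500 cells. Cases that fail are unevaluable rather than negative. Fix the rule before looking at recurrence, and have a second blinded observer annotate and score 20 to 30 cases independently.

Keep the H-score continuous, analyse biopsies and resections separately, and check whether results survive a different band width and adjustment for hospital and stage. Larger tumours tend to fix worse and recur more, so the artefact could create an association. If many resections fail, restrict the study to biopsies or report it as exploratory.

Hold off cutting until the protocol is settled, since stored sections lose antigenicity. Then use one for phospho-S6 and one for total S6, keeping two spare.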